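A plant hormone receptor, rebuilt to recognise the chemical mandipropamid, still answers weakly to its original hormone at high doses. Its binding pocket probably keeps some of the old affinity. Anyone using it as an independent switch therefore gets cross-talk.

Enzymologists meet a similar surprise after filtering a sugar-interconverting enzyme out of a mixture. Traces probably pass through and keep converting other sugars into the one a second enzyme consumes, exaggerating that enzyme's range. In each case, something thought eliminated contributes to a result credited elsewhere.

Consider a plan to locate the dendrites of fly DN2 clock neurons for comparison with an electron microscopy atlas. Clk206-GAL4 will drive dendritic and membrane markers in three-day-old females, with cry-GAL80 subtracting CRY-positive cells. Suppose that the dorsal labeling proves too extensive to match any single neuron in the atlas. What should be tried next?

The subtraction rests on disabling a protein that is still present, and incomplete disabling leaves signal where none is expected. GAL4 is the lingering activity here, and its extra branches would be mistaken for DN2 input regions. Unlike the hormone, however, it has no established selective dose, so the remedy is anatomical.

GAL80 can leave whole groups labeled despite their expressing its namesake gene, probably because the balance of the two proteins varies. In this genotype, s-LNvs and DN1as persist. Restore all the parent driver's cell types to the candidate list, and inventory somata with anti-PER. Set aside the PDF-positive s-LNv tract, then the DN1a branches around the calyx and in the posterior lateral horn. Match only the separable remainder to DN2s, and confirm it with a specific split-GAL4 line.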